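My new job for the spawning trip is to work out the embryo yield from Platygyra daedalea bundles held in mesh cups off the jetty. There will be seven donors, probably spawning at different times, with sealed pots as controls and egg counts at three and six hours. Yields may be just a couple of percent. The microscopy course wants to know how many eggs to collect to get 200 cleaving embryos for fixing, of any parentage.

This species, mesh cups and a thin spawning together make me think of hidden selfing. P. daedalea can fertilise its own eggs in mesh even when the sealed pots show no cleavage. If I were claiming that a couple of percent had been fertilised by other colonies, I would need genotypes from larvae and candidate parents, since the whole lot could be selfed.

But the course will take embryos of any parentage. The quantity I need is total fertilisation, and a selfed embryo belongs in that total just as an outcrossed one does. Identifying fathers would not alter the number of eggs to collect.

So I will divide cleaving embryos by eggs scored in each cup, and note the pot counts alongside. The number of eggs required is 200 divided by that proportion. At 2%, that would be 10,000 eggs, plus a margin for handling losses and differences between donors. I will label the figure as total fertilisation and go ahead with the counts alone.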